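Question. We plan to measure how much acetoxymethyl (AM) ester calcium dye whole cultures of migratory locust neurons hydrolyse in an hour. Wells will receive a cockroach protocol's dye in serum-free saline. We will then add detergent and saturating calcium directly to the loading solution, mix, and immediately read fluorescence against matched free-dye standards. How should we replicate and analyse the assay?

Model answer. Serum esterases would be the usual concern, but this saline contains no serum.

A borrowed reporter might also end up away from its working site, as Cas13 guide RNAs do when they remain nuclear and miss cytoplasmic targets. Locust neurons rapidly sequester and expel several AM dyes, which is why live imaging starts with Cal-520 AM and an ionophore check.

That artefact, however, requires a measurement that depends on location. Here nothing is washed away, and detergent pools the cytosol, internal compartments and bath. Hydrolysed dye counts wherever it went.

Keep the dye. Run triplicate wells from several independent cultures, subtract cell-free blanks, convert fluorescence using the standards, and treat each culture's mean as one replicate.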